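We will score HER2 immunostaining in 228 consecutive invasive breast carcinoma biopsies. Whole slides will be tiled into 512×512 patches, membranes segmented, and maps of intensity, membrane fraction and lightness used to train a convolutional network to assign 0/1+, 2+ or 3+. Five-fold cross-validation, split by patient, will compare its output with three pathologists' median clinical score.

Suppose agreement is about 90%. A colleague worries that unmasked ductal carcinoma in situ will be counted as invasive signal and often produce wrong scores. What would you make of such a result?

Your colleague is pointing to a real assumption. HER2 scoring was defined for invasive tumour, and it relies on the pathologist recognising and ignoring in situ disease. Maps of membrane staining retain little of the architecture used to make that distinction, so your network may well count some DCIS.

For that to change a score, though, the biopsy must contain DCIS, its staining must fall in a different category from the invasive tumour, and there must be enough of it to sway the output. DCIS accompanies a fair share of invasive cancers, but the two components usually share HER2 status, and cores aimed at an invasive mass are usually dominated by it. As a rough illustration, if a third of biopsies contain DCIS and a tenth of those are discordant, about seven or eight of your cases are exposed, and not all would be miscalled. A series enriched for microinvasion or extensive DCIS would be more vulnerable than your consecutive one.

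Your comparison also tests the worry directly. The pathologists score only invasive tumour, so errors caused by DCIS count as disagreements. At 90% agreement there are about 23 of those from all causes, and many will probably lie at the difficult boundary between 1+ and 2+. Splitting by patient prevents the network from hiding such errors by memorising slides.

I would take the result at face value, as good agreement with clinical scoring in this kind of material, with DCIS at most an occasional source of error. Show the confusion matrix so that performance in the smaller 2+ and 3+ groups is visible, and have a pathologist look at the discordant slides, especially overcalls, for strongly stained DCIS. You do not need to mask every slide for the result to stand.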